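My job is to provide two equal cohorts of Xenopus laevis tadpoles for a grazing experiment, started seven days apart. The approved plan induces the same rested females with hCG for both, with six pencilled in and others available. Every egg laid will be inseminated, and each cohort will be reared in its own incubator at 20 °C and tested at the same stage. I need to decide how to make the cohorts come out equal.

Anyone would ask about the week's difference in age, but testing at the same stage takes care of that.

I'm more interested in the fact that one set of parents has to deliver twice, with nothing held in reserve. On a quick repeat harvest, the headcount and the viable share are free to behave differently. If the share falls, an operation already using everything has no way to make up the loss on the day, even with a full harvest.

My harvest is eggs, and only those that cleave can become grazers. With six females each time, I could see equally full dishes and still find the second cohort about a third smaller. Spreading it over the same tanks would then alter stocking density, and might look like a cohort difference in feeding.

For laevis, re-inducing rested females after a week gives about as many eggs as before. The likely loss is in fertilisability, for reasons unknown, and I should allow for about 0.65 of the first cleavage proportion. That figure is cautious and less solid than the egg yield.

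Matching the cohorts thus takes more eggs, which here means more mothers: two rested females should roughly fill the gap, and a third gives some margin. I'll request nine for the second session, adding three rested females, and keep the same number of dishes per female. I'll keep clutches apart, record which mothers were re-induced, count cleaving embryos early, and thin to equal numbers.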